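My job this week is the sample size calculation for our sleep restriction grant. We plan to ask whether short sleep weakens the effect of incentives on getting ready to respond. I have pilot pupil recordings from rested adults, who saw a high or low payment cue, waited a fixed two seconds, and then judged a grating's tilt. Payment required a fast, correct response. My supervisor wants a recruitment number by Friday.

The number depends on my outcome measure. Preparation seems to arrive late and the pupil trails it, so average size relative to a pre-cue baseline could hide the incentive effect and inflate recruitment.

I will instead fit a straight line to each person's condition-averaged trace, from 700 ms before the grating to 300 ms after (200 if it could provoke a light reflex). High-minus-low slope differences and their variance will feed my power calculation for the smallest weakening we care about. Since that window is not well established, I will recalculate with slightly shifted edges and budget cautiously.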